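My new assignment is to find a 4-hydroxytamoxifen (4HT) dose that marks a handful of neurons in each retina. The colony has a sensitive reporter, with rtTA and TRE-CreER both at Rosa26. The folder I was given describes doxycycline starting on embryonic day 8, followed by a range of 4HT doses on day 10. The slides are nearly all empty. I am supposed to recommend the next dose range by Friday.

A quick report would say that the doses were too low, and it would blame the wrong drug. By E8, an idle Tet promoter may already be unresponsive, probably through epigenetic silencing, leaving 4HT almost no CreER to activate. These slides therefore cannot tell me the right dose. I will recommend repeating the series with doxycycline begun at E2–E4, timed from plugs, while keeping the injection at E10. I will try 1 mg/mL in water from E3 through E11, and run an E8 start alongside to check my explanation.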